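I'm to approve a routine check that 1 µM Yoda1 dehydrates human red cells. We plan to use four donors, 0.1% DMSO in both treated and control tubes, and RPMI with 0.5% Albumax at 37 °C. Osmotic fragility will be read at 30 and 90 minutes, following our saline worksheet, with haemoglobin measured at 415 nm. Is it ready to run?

The usual worry would be DMSO affecting the membranes, but both arms get the same amount. What catches my eye is that the conditions have changed while the timetable hasn't. If the new conditions slow things down, stopping on time turns "not yet" into "never". In bean leaves, a bacterial mutant given back its missing gene can recover long after its defect first shows, so early harvests suggest failed rescue.

Both my readings are early harvests, and I'd probably blame a sound Yoda1 stock.

The plan needs extending. Although this dose works within 30 minutes in saline containing 2 mM calcium, detectable dehydration takes about 6 hours in RPMI/Albumax, probably owing to its low calcium. Curves overlap vehicle through roughly 3 hours. I'll change the times to 0.5, 3, 6 and 24 hours, each with donor-matched vehicle, and add a 30-minute positive control in the calcium saline.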